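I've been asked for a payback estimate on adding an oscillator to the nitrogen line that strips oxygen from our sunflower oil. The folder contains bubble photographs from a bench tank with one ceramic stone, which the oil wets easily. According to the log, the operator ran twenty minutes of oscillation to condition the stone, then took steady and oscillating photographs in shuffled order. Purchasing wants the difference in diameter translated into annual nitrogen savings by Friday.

My estimate needs the diameter from a stone that has never been pulsed, and this folder lacks it. With a thick, wetting liquid, conditioning can shrink later steady bubbles by a quarter to nearly half, making the oscillator look a poorer investment. Shuffling cannot undo that. Nor can I trust a pause, since the change may survive thirty minutes or remain until the stone is dried.

I don't know its size in oil, so I'll request a rerun: clean, dry stone, every settled steady photograph first, oscillation last at equal outlet flow. The costing will use those diameters.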